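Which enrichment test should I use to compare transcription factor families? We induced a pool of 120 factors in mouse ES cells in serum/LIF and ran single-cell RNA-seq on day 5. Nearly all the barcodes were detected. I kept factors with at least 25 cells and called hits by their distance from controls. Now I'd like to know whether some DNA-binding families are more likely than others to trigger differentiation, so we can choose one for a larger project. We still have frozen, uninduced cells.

Your 25-cell cutoff was applied on day 5, when cell number depends on the very activity you are comparing. Potent factors redirect expression within a day, and their cells are then outgrown as division slows and death rises. A deficit of one doubling daily cuts representation about thirtyfold over five days. A family rich in potent factors could thus be filtered out or look inactive. Seeing nearly every barcode is little comfort, because one surviving cell is enough for detection.

Thaw the pool and collect a sample about 24 hours after induction before choosing a family. That timing has only narrow support, so confirm it with marker, growth, and death measurements on a few known strong and weak factors.

Call hits from the new sample and retain them regardless of their day 5 status. List factors that score only late separately. Then use Fisher's exact test on family membership against early hit status, with adequately sampled factors as the background, and correct for multiple testing. Report excluded factors by family, and retest the depleted ones individually.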